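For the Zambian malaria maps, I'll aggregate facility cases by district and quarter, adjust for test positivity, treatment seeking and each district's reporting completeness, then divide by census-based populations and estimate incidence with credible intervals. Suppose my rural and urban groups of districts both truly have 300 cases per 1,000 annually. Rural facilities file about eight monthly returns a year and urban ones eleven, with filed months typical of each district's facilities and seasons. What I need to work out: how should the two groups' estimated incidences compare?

A completeness adjustment divides the reported cases by the fraction of expected returns that were filed. In effect, it fills each missing facility-month with the average of those received. It recovers the full count, on average, whenever the filed returns are representative of the missing ones.

Rural completeness is 8/12, or about 67%, and urban completeness is 11/12, or about 92%. With the other adjustments made but this one omitted, a true incidence of 300 per 1,000 would appear as 200 in rural districts and 275 in urban ones. The map would show an urban excess of nearly 40% produced entirely by reporting.

Could the concentration of missing reports in rural areas still leave a false pattern after adjustment? It would if a single national completeness figure were applied everywhere, or if the gaps fell disproportionately in the rainy-season peak or at unusually busy or quiet facilities. Here, each district is corrected by its own completeness, and the filed months are typical of its facilities and seasons. The geographical difference in reporting is therefore just what the correction removes. The rural estimate becomes 200 × 12/8 = 300, and the urban estimate becomes 275 × 12/11 = 300.

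What remains is a difference in precision. A third of the rural facility-months are inferred, compared with a twelfth of the urban ones. For otherwise similar districts, the rural credible intervals should be somewhat wider, and individual rural district-quarters will scatter a little more, without being pushed systematically up or down.

Both groups should come out at about 300 cases per 1,000 per year, with a rural-to-urban incidence ratio close to 1.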